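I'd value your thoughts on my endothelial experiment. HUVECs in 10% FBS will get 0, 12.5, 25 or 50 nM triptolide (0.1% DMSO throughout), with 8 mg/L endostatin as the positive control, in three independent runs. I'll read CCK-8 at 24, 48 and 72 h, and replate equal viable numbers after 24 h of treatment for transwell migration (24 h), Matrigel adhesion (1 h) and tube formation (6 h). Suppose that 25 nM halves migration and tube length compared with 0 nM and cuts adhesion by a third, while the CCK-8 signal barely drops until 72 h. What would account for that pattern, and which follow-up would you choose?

My first question is whether the cells perform badly just because they're dying. You replate equal viable numbers, though, and adhesion, tube formation and migration finish about 25, 30 and 48 hours after dosing begins. CCK-8 is essentially intact over that window, so cell loss is very unlikely to explain deficits of a third to a half. A one-hour adhesion defect can't come from slower proliferation either.

Triptolide covalently inhibits XPB in TFIIH, suppressing RNA polymerase II transcription, so its effect should persist after replating. Short-lived transcripts and proteins needed for signalling and attachment would run down first, while the stable metabolic enzymes behind the CCK-8 signal last longer. Weaker attachment would then hamper both migration and network formation.

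I'd read this as real inhibition of angiogenic behaviour ahead of viability loss, most likely through reduced transcription. My follow-up would be a 6 and 24 hour dose series measuring nascent RNA by ethynyl uridine labelling, alongside VEGFR2, surface integrins and phospho-FAK, to see whether transcription falls first and the adhesion machinery follows.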